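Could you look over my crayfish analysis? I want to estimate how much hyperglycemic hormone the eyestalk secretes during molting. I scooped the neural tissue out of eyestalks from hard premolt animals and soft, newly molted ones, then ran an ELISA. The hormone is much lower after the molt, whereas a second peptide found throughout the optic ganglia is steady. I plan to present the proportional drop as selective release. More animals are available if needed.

First establish that you recovered the sinus gland. This tiny structure stores most of the hormone, and losing it more often from soft eyestalks would resemble secretion while sparing your reference. In crab pericardial organs, losing the regions rich in ecdysis-triggering hormone can similarly mimic about 95% depletion, undetected by the widespread peptide CCAP.

1. Double-label whole mounts. A valid recovery control must share your hormone's location.
2. Score sinus glands before extraction, exclude on anatomy alone, and report exclusions by stage and amounts per eyestalk.
3. Within one stage, compare complete tissue with tissue trimmed of the gland. A matching drop means unscored samples cannot establish depletion.
4. Compare intact samples immediately before and after molting, staining extras for emptied terminals.
5. Measure finely staged hemolymph, confirming HPLC co-elution with a hormone standard.
6. Compare stores with concentration × hemolymph volume (1 nM = 1 pmol/ml). This ignores clearance and tests only plausibility.

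For your existing samples, give recovered amounts without a percentage, and state that stage-dependent tissue loss could explain them.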